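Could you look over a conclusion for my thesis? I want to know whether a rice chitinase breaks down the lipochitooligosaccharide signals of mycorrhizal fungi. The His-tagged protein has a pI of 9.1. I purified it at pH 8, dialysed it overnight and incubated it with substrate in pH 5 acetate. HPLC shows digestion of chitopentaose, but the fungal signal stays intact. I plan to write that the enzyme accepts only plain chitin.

Hold that sentence. With the closely related Nod factors, routine conditions can conceal cleavage while sparing activity on chitin. Purify again, cold, at pH 7.5. Mix the eluate straight away with an equal volume of glycerol and adjust it to pH 7.0 using 500 mM sodium acetate, pH 4.0. Skip dialysis and dilute the fresh enzyme strongly into 25 mM potassium phosphate, pH 7.0, with an empty-vector control alongside. Make all these changes, since nobody knows which matters most. Their benefit for your substrate is unproven, so run pH 5 in parallel.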